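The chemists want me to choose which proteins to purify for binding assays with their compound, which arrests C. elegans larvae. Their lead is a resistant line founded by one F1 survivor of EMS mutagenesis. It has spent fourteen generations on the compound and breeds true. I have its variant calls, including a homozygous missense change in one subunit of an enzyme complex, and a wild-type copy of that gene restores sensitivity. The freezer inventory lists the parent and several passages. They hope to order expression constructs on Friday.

My protein list will only be as complete as my gene list. Rescue suggests a recessive loss of function, but the founder was almost certainly heterozygous. Why did it live?

It may have carried a second recessive loss in the same complex or pathway, with the two heterozygous defects together giving resistance. That is nonallelic noncomplementation. Selection could then fix the allele that suffices when homozygous, while a partner with lethal or sterile homozygotes disappeared. With nothing maintaining it, carriers fall to 2/(2^n + 1) of fertile animals after n selfings, or about one in ten thousand by now. Selection and linkage slow that decline, but I could still be omitting an essential protein from the order.

Here is what I need to do.

1. Above all, I will sequence the earliest unbackcrossed passage beside the parent, saving worms and DNA. Absence from generation fourteen will disqualify nothing.
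2. I will retain heterozygous as well as homozygous missense, nonsense, splice and frameshift calls, including those in essential genes and those well below half the reads.
3. After mapping, I will knock down every remaining candidate by RNAi in wild type on the compound, continuing past our known subunit. Negative results will exclude nothing.
4. I will recreate the missense allele in a clean background and test one copy and two. If one copy reproduces the founder's resistance, I can drop the partner search.
5. Otherwise, I will compare double heterozygotes with both singles at the screening dose, scoring plenty because survivors may be scarce and feeble. Survival of only the double would support the pair.
6. I will balance any lethal or sterile allele and genotype it after thawing.

Evidence for such partner loss is thin, so these crosses must decide. Friday's order can include the known subunit, but I will mark the list provisional. Any confirmed partner joins it as another candidate for binding.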